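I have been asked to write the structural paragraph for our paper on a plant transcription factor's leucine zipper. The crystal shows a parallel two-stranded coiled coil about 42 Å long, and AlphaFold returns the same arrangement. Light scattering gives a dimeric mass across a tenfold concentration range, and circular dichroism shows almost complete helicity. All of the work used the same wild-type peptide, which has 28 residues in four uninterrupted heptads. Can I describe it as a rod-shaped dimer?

A solution mass counts chains without saying how they are folded. Two straight helices weigh the same as two hairpins packed into a four-helix bundle, and because helix packings can be close in energy, a crystal and a prediction can share the same wrong answer. That matters when a chain is long enough to supply two helical arms and a turn. For such a protein I would want length and thickness from solution X-ray scattering before calling it extended.

This peptide has only 28 residues. Once I allow for a turn, each arm would have about twelve, which is less than two heptads and too little for a stable bundle of ordinary zipper helices. A turn and extra frayed ends would also sit badly with near-complete helicity. At 1.5 Å per residue, the crystal's 42 Å accounts for the entire chain, so there is no unseen segment to double back either.

Folding back is not a realistic competitor here, and I do not need beamtime. I will describe a conventional dimeric zipper, citing the structure, mass and helicity.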